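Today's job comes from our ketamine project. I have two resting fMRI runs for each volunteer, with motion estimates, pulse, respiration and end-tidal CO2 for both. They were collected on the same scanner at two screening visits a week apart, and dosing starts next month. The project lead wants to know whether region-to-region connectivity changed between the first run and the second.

Would the clean-up decide the direction here? That worry arises when ketamine adds structured artefacts to one condition, so that ordinary regression can show increases while removing independent noise components shows decreases. But both of these runs precede any dosing, so there is no drug-induced noise to separate them. I will use our usual regression of motion, tissue and physiological signals, identically for both visits. Then I will test atanh(r_second) − atanh(r_first) across volunteers with false discovery rate correction. This question needs no extra pipelines or surrogate regressors.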